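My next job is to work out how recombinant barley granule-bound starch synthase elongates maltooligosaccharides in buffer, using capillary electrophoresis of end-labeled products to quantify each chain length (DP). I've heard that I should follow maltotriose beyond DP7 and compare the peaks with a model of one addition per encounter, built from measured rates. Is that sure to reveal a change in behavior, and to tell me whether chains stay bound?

For revealing the change, yes. Whatever the separation method, products look distributive through DP6, then DP7 builds up and a tail appears. It won't prove retention, though. Activity nearly triples at DP8, and longer chains might simply react faster still.

I'll follow maltotriose for up to 24 hours and make the model comparison at equal glucose incorporation, varying unmeasured rates. I'll also sample DP8 at several low conversions, subtract starting contaminants, and extrapolate the proportion of products with repeat additions to zero conversion. A clearly positive limit supports processivity. If it vanishes, I'll call DP8 distributive.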